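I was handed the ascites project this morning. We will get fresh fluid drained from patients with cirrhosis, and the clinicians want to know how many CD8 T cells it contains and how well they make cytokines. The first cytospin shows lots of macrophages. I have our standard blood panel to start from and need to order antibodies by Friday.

My instinct is to dump CD14, but CD8 T cells in ascites, as in liver, can carry it, apparently borrowed from myeloid cells. I might lose a quarter, varying by patient, and if they behave as in liver they will be especially strong cytokine producers. I'll order CD14 in its own colour, gate live singlet lymphocytes on CD3 and CD8, then report the total and both CD14 subsets. Labs disagree on how common these cells are, so I'll measure our fraction fresh, with a fluorescence-minus-one control and a doublet check.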